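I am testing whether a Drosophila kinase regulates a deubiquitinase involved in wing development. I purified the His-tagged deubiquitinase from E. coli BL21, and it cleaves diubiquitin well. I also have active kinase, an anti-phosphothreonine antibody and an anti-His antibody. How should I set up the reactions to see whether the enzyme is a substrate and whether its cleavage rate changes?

Most people would start by incubating the enzyme with and without kinase. However, E. coli has its own Ser/Thr kinases, so your enzyme may already carry phosphate that fills the target sites and supports cleavage. Your kinase would then appear to do little. Compare as-purified, dephosphorylated and rephosphorylated enzyme instead.

Reserve some starting material. Treat another portion with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, using enough that more removes no further signal. Process a mock without phosphatase alongside it, and repurify both. Incubate the stripped enzyme with active or kinase-dead kinase and 0.2 mM ATP in kinase buffer for one hour at 30°C.

For every sample, divide the phosphothreonine signal by the His signal and measure cleavage with equal amounts of enzyme. If both fall with phosphatase and recover with active kinase, phosphorylation probably promotes cleavage.

How often bacteria modify recombinant proteins this way is unknown. You can skip the pretreatment if intact mass spectrometry shows that yours is unmodified.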